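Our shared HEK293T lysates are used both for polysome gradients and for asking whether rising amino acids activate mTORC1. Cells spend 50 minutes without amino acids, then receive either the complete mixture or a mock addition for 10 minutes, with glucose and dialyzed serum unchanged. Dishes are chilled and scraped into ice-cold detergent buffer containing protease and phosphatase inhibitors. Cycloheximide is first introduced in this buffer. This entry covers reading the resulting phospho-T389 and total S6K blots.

1. Divide phospho-T389 by total S6K in each lane, and compare refed with mock-treated cells. The cultures differ only in the amino acids supplied, so this comparison measures the response to them.

2. Confirm from the sample sheet when cycloheximide was introduced. In living cells, it prevents replacement of short-lived mTORC1 inhibitors, including the GATOR1 subunit NPRL2, whose tagged, overexpressed form has a half-life near 15 minutes. Pretreatment could therefore inflate an apparent amino acid response. Here the drug arrives only at lysis, after stimulation has ended, so no NPRL2 time course is needed.

3. Use unsaturated exposures and compare samples on the same membrane. Saturation compresses differences, while separate transfers add variation unrelated to the treatment.

4. Summarize the comparison across independently grown cultures. Reloading one lysate tells you only how reproducible the blotting is.

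5. Report a reproducible increase as mTORC1 activation by amino acid add-back. State the starvation and refeeding times, because the size of the response depends on both, and keep the lysis buffer as it is.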